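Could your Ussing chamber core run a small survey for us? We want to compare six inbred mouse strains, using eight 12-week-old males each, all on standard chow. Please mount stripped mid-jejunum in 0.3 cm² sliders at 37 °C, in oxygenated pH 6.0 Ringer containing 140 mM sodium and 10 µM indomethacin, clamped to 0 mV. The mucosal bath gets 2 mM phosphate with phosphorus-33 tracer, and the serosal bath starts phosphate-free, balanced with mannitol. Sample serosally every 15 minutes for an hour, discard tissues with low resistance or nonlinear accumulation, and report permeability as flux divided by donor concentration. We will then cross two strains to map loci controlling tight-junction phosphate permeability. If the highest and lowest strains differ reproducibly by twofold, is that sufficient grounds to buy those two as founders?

Tracer in the mucosal bath must first stay dissolved and reach the epithelium. At pH 6.0, precipitation of 2 mM phosphate is unlikely in ordinary Ringer, and gas circulation should make mixing similar among chambers. Tracer could then leak through crushed edges or stripping damage, but the resistance criterion removes gross leaks, and random damage is unlikely to produce a reproducible strain difference. The voltage clamp removes the electrical driving force, while indomethacin limits prostaglandin-driven secretion.

At the epithelial surface, phosphate can pass between cells or enter them. With 140 mM sodium present, NaPi-IIb and the PiT carriers can operate, and clamping the tissue to 0 mV does not abolish the sodium gradient or potential across the apical membrane. Several conditions do favor the junctional route: mouse NaPi-IIb is concentrated in the ileum, the animals are adults on standard chow, and 2 mM is well above the carrier's half-saturating concentration. Acidic pH also reduces its preferred divalent substrate. Much of the flux may therefore be paracellular. However, a saturated carrier still carries phosphate, and a small contribution in a typical strain does not guarantee a small one in all six. Selecting the extremes risks selecting a strain with unusually active jejunal transport.

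Phosphate that enters cells is either retained in metabolic pools or exported to the serosal bath, where it is indistinguishable from phosphate that crossed the junctions. Steady transport by either route gives linear accumulation, so both pass the quality filters. Resistance mainly reflects sodium and chloride movement and cannot assign the route, and dividing flux by concentration only gives it the units of permeability.

A reproducible twofold difference would thus establish a difference in total phosphate passage, with a remaining risk that the cross would map transporter regulation. That risk is cheap to resolve compared with breeding and phenotyping a mapping population.

The survey should go ahead, but its result alone is not sufficient grounds for purchase. The two extreme strains should first be retested for serosal-to-mucosal flux with the phosphate gradient reversed, a direction that largely excludes absorptive carriers, and bought if a similar difference persists. Confidence that this check is warranted is high, although the difference may well prove junctional.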